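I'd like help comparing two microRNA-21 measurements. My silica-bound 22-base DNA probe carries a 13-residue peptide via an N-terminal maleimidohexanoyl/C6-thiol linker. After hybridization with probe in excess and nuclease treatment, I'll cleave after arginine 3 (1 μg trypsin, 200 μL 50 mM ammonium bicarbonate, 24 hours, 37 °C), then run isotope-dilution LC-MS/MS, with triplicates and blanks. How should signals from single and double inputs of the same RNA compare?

I start from the counting scheme. Each captured microRNA protects one probe from the nuclease, and each surviving probe can yield one reporter peptide. With probe in excess, doubling the RNA should double the number of protected probes, provided that the later steps recover a constant fraction.

My first question is whether trypsin can reach arginine 3, which lies close to the DNA and is tethered to a solid support. Some slowing is plausible. However, the maleimidohexanoyl group, the C6 linker and the preceding residues provide a flexible spacer, and 1 μg of trypsin for 24 hours is a generous digestion for a short, unfolded peptide. More importantly, hindrance would affect each probe in the same way at both inputs. If only 70% were cleaved, for example, both signals would fall by 30% and their ratio would be unchanged. To distort it, the enzyme would have to become saturated or the accessible probes run out. Roughly 40 pmol of trypsin, turning over repeatedly, is ample for the femtomole or smaller amounts typical of cellular microRNA samples, so I would dismiss this concern for the comparison.

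I also consider unhybridized probe that survives the nuclease. It would add a similar background to both samples and pull the raw ratio toward one. A background equal to the true single-input signal would give a ratio of 1.5, for instance. This matters mainly near the detection limit, and blanks taken through the whole procedure allow it to be subtracted.

I therefore expect the double input to give about twice the blank-subtracted reporter-to-internal-standard ratio of the single input, as long as both lie within the linear range. Constant losses in capture, nuclease treatment or cleavage cancel in this comparison, and would need calibration with synthetic microRNA-21 only if absolute amounts were wanted.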